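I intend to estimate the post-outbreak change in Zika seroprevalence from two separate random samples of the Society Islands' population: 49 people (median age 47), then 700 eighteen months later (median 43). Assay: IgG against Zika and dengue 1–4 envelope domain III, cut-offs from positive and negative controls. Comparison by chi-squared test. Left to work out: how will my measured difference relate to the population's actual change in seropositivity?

The measurement begins with who is sampled. The first 49 people could happen to include too many heavily exposed individuals, creating an apparent decline. Random selection makes the opposite imbalance about equally likely, however, so this is ordinary sampling error, which the test already allows for. At an illustrative prevalence of 40%, the first survey has a standard error of about 7 points, against under 2 for the second. The age difference adds little: even a gradient of half a point per year would shift prevalence by only about 2 points, and a newly introduced virus gives older people no extra years of exposure.

The next step is from person to antibody. IgG against domain III can wane below the cut-off, so some previously infected people may be missed at eighteen months. That would matter for estimating cumulative infection or protection. The stated target is seropositivity, though, and someone who falls below the threshold is part of its real change.

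Finally, antibody becomes a positive or negative call. Dengue antibodies could contribute to the Zika signal, but domain III is comparatively virus-specific, and the four dengue antigens help reveal residual cross-reactivity. IgG is stable in frozen serum, and consistent controls keep the cut-offs comparable. A spurious 10-point change would require misclassification to shift by one person in ten between surveys, which nothing here suggests.

The measured difference should therefore be an approximately unbiased but imprecise estimate of the population's change in seropositivity on this assay. Its 95% margin will be roughly 14 points either way, set almost entirely by the first sample. A change of about 20 points will usually be detected, whereas one of 5–10 points will usually be missed. Report the difference with its confidence interval alongside the chi-squared result, and read a clear decline as a real fall in detectable antibody prevalence.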